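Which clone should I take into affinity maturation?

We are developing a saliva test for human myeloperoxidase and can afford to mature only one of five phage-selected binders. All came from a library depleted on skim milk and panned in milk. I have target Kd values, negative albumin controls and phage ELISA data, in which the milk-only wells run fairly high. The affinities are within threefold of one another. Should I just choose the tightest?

Clones selected in milk can still bind milk proteins, even after depletion. Milk contains lactoperoxidase, a relative of myeloperoxidase, and your high background makes it a priority control. Negative albumin results cannot exclude that cross-reaction, which maturation might preserve.

Before choosing, titrate all five against purified bovine lactoperoxidase and your target, using the same orientation and fitting model. Calculate Kd(lactoperoxidase)/Kd(myeloperoxidase), where a value near one means no discrimination. Favour a clone with a large ratio and adequate affinity, then check it against human lactoperoxidase, which your saliva samples will contain.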